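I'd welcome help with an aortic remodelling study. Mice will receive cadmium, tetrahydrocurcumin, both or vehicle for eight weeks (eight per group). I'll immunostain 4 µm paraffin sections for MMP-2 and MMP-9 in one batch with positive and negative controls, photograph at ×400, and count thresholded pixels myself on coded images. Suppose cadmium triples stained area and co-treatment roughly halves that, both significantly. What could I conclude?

Thresholding counts pixels darker than a chosen cutoff, so stained area reflects how much of the section contains detectable antigen. Moving the cutoff changes the count, and your judgement may vary a little between images. Because the images are coded and stained in one batch, however, that variation shouldn't favour any group. It would mainly add scatter, which is already included in your statistical comparison, and is very unlikely to manufacture threefold and twofold differences.

With each mouse as one observation, you could conclude that cadmium increases aortic MMP-2 and MMP-9 immunostaining and that tetrahydrocurcumin substantially attenuates the increase. Taking vehicle as 1, cadmium gives about 3 and co-treatment about 1.5, so roughly three quarters of the excess is prevented. The tetrahydrocurcumin-only group will show whether it also lowers baseline staining.

This measures the extent of MMP protein staining rather than enzyme activity, and it supports the interpretation that tetrahydrocurcumin limits the MMP upregulation associated with cadmium-induced aortic remodelling.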